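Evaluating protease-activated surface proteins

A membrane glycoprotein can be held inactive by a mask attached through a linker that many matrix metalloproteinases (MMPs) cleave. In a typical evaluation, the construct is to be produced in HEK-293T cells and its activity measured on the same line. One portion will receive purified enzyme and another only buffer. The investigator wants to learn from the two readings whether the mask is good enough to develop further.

The buffer-only reading arises after the protein has met living cells twice, once in production and once in the assay. At both stages HEK-293T contributes MMPs, which can raise activity almost to the unmasked level. Comparing buffer with enzyme alone can thus make an excellent mask look useless.

Experience varies between laboratories, so every evaluation should include mock material, unmasked protein and a masked control with a length-matched 3C protease linker. Test equal amounts, verify that digestion restores function, and compute:

leak = (undigested − mock)/(unmasked − mock)

An acceptably small value means the cells can stay. High values for both linkers mean the mask should be improved. A high value for the MMP linker alone indicates cleavage by the host.

Treat host cleavage first with a titration of marimastat across both stages, withdrawing the inhibitor before any intended digestion. It suppresses background only in part. Deleting MMP-2, -11, -15, -16 and -17 eliminates the background in a single-round assay while preserving yield and activation by MMP-7. When the inhibitor leaves too much leak, use these knockout cells for production and readout alike, and judge the mask there.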